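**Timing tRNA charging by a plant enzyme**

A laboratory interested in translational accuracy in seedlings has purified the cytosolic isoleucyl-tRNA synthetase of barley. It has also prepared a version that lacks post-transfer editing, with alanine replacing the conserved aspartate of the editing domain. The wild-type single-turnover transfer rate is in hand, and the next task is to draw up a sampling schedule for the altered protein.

Allow for transfer anywhere from unchanged to about fivefold slower. This replacement can slow synthesis even from a distant domain, so a wild-type schedule may end too early. Unchanged transfer in the *E. coli* counterpart is no guarantee for barley. Direct evidence of slower transfer is limited to one orthologue, so let a pilot decide. Quench at three wild-type half-lives (time t) and at about forty. From the background-corrected ratio of early to late product, f, calculate k = −ln(1 − f)/t. Then spread the samples from one quarter to four times 0.693/k.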